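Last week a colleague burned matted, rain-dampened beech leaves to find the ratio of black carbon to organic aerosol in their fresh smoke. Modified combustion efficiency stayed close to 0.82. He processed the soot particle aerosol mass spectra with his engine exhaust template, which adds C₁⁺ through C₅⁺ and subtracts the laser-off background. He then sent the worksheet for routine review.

Adding five clusters is conventional, but here it overcounts black carbon. The laser probably chars organics from smoldering leaves, producing excess C₅⁺ and, individually smaller, heavier cluster signals. Together these can approach nine tenths of all cluster signal, and laser-off subtraction leaves them intact.

He should total only C₁⁺–C₄⁺ in nitrate-equivalent mass, divide by collection efficiency and by a relative ionization efficiency recalculated for those ions, and then divide by simultaneous laser-on organic aerosol. Experience with this remedy is narrow, so he should confirm the ratio by thermal-optical filter analysis.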